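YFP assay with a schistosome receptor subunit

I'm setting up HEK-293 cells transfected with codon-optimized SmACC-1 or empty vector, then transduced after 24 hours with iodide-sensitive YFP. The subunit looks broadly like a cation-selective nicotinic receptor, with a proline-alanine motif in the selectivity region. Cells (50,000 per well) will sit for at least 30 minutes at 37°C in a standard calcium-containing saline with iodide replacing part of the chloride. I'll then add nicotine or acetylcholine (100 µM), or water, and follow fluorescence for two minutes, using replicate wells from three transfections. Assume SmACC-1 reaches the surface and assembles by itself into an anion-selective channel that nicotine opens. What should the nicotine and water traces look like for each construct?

Iodide quenches this YFP when it enters the cytoplasm. Resting HEK-293 cells admit it slowly, so preincubation will dim the baseline somewhat, but opening an anion channel should let in more and produce a distinct drop.

Calcium entry could in principle cause a similar drop by opening the cells' own chloride channels. That would require the receptor to pass appreciable calcium, which an anion-selective pore will not do, and HEK-293 cells have little calcium-activated chloride conductance anyway. The proline-alanine motif also fits anion selectivity. Any action of nicotine on the host cells would show up in the empty-vector wells.

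With each well normalised to its pre-addition signal, SmACC-1 cells given nicotine should lose fluorescence within seconds to tens of seconds, then approach a lower plateau. The quench will be partial, since not every YFP-positive cell will express the receptor. SmACC-1 with water, empty vector with nicotine and empty vector with water should all stay nearly flat, sharing at most a small addition step and slow drift.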